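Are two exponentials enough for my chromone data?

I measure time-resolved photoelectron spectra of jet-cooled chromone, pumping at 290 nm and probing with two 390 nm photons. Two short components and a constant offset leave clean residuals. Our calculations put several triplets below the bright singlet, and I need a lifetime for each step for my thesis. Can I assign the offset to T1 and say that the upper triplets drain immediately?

Not yet. Clean residuals show that you have described the states you can detect. An upper triplet could hold population for picoseconds and contribute almost no electrons.

The reason is that ionization favors ejecting the excited electron while leaving the hole unchanged. A state with a hole in a deep orbital therefore needs to reach a high cation state, which your probe may be unable to do.

Your most valuable job is to check this state by state. Compute the leading configurations, with a separate calculation for triplets, and flag any triplet whose configuration has no match among the low singlets. Take away the excited electron to identify the corresponding cation. Then, using the excited state's geometry for both energies, estimate the electron's kinetic energy:

eKE ≈ E(probe) − [E(corresponding cation) − E(excited state)]

Your E(probe) is about 6.4 eV. Anything negative or barely positive may be hidden. For such states you need an extreme-ultraviolet probe and the high-binding-energy end of the spectrum. Extra delay points will not reveal them.

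Before booking that, run broadband transient absorption in cyclohexane, again pumping at 290 nm. Work at the magic angle, subtract the solvent blank and correct the chirp. Give the few-picosecond range plenty of points there and in your photoelectron scans.

Fit individual spectral windows with a sequential model convolved with your instrument response. Look for one band falling as another grows, and compare the growing band with calculated excited-state absorptions. Then set the two techniques' constants side by side. If an intermediate builds up, immediate draining is ruled out. Cooling of a hot molecule can look similar, so repeat in a second solvent and seek gas-phase support.

Don't quote the cyclohexane lifetimes as jet values. Also, direct evidence for this explanation of missing steps is thin, which is why the higher-energy test matters. If all your cation states are well within reach, consider quick decay or overlapping spectra.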